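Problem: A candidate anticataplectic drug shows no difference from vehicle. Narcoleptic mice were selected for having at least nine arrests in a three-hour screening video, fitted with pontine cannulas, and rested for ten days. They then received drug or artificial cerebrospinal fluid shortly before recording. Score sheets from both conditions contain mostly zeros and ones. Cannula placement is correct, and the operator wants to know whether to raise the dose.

Likely cause: Implantation plus infusion can itself eliminate roughly 95% of arrests, which intraperitoneal saline does not do. Below one arrest per session, large increases remain visible, but suppression is barely measurable at any dose.

Action: Hold the dose and treat the result as uninformative. Compare screening counts with vehicle sessions and with implanted, uninfused sessions to locate the loss, since evidence about its cause is sparse. Pilot remote infusion, habituation or longer recovery, none of which is validated. Retest the drug only after vehicle counts have risen.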